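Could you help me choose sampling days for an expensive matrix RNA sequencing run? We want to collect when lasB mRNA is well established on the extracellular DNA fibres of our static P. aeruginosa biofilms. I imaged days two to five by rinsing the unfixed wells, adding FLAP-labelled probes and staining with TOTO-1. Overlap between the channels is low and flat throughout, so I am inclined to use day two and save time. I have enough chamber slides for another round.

Please use those slides before booking the run. Your probes met intact fibres, whose DNA masks the RNA attached to it. That can flatten a real rise, and day two may well precede detectable lasB.

First, find a digestion that uncovers the RNA while sparing the network.

1. Gently rinse day-five wells, leaving them unfixed and unpermeabilised.
2. Give separate wells 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Dilute it in 100 mM Tris, pH 7.5, and 25 mM MgCl2, with CaCl2 included.
3. Follow with a single nuclease-free water rinse and 15 minutes in fresh 40% formamide in 1× SSC at 22°C.
4. Apply 100 µL of hybridisation mix with FLAP-annealed probes, seal, and keep dark at 37°C overnight.
5. Wash lightly, give 2 µM TOTO-1 for 15 minutes, and image with contrast set for fibres instead of dead cells.
6. Record brightness, continuity and Manders overlap, which is the share of thresholded probe intensity falling on extracellular DNA.

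Select the lowest concentration at which continuous fibres are plainly labelled. It will probably be 0.05 or 0.1 mg/mL, though the latter can fray them. These doses have a narrow evidence base, so trust your own titration.

Next, repeat the time course at that concentration, with one enzyme batch and identical timing. Keep an undigested well each day as a structural reference. Your scrambled, FLAP-only and lasB knockout controls need the enzyme too, as masking would otherwise make them look clean. Include sense probes to reveal binding to uncovered DNA, and confirm that ssrA stays confined to cells.

Finally, choose the days when fibre signal is reproducibly above those controls, most likely between days three and five. The images measure only the RNA that digestion makes reachable, so check extraction yield from those days separately before paying for libraries.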